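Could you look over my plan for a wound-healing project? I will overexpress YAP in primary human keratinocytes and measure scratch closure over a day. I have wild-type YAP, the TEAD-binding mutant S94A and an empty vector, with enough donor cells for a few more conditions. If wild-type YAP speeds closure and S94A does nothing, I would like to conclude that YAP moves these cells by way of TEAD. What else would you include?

Spend the spare cells on TEAD knockdown with YAP left wild-type. A negative S94A result would tell you that closure needs that part of YAP, without telling you which protein binds there to do the job.

The warning comes from MCF-10A mammary epithelial cells, where S94A weakens association with serum response factor as well as losing TEAD. It cannot induce IL6 or mammospheres there, although both go up when TEAD is depleted from cells overexpressing wild-type YAP. That discrepancy isn't established for keratinocytes, so let your own cells answer.

Run four conditions: vector and wild-type YAP, each with control shRNA or shRNA covering the TEADs your keratinocytes express. Check by qPCR that CYR61 and ANKRD1 go down. Then measure how much YAP speeds closure over vector under each shRNA. The vector wells matter because TEAD has activities of its own, and losing them could shift closure without added YAP.

Should YAP's advantage disappear after knockdown, make your TEAD claim. Should it persist, limit the claim to the mutated region.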